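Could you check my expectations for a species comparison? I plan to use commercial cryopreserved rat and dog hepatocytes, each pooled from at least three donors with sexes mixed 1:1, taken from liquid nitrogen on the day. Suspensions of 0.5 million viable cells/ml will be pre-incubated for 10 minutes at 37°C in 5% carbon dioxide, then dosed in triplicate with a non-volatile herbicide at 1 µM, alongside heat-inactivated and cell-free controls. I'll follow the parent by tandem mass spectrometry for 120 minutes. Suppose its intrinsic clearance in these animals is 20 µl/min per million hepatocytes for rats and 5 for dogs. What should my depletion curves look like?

You should see two exponential declines, straight on a semilog plot, with the rat slope four times the dog slope. The rate constant is clearance multiplied by cell density. At 0.5 million cells/ml, that gives 0.010 per minute for rat and 0.0025 per minute for dog, corresponding to half-lives of about 69 and 277 minutes. Assuming little binding in the incubation, the parent remaining should be as follows.

| Time (min) | Rat | Dog |
|---|---|---|
| 0 | 100% | 100% |
| 30 | 74% | 93% |
| 60 | 55% | 86% |
| 90 | 41% | 80% |
| 120 | 30% | 74% |

The heat-inactivated and cell-free controls should stay near 100% if the herbicide is chemically stable. The dog curve falls by only about a quarter, so its slope will be the less precise, although that loss is measurable with triplicates and ordinary analytical precision.

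Both curves would be shallower if the cells had lost enzyme activity during freezing, shipping or thawing. A large loss would take something like warming in transit or a badly handled thaw, and nothing in your plan suggests either. Commercial cryopreserved hepatocytes generally retain most of their drug-metabolising activity in liquid nitrogen, you are using them on the day, and two hours is within their normal working life in suspension. Setting the density by viable cells also allows for those killed by thawing. As a rough illustration, even a 20% activity loss would leave 38% of the parent in rat and 79% in dog at the end, with the same fourfold slope ratio. One lot would have to be badly damaged to obscure that difference.

Your expectations can therefore rest on the calculated curves, with roughly 30% remaining in rat and 74% in dog at 120 minutes.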